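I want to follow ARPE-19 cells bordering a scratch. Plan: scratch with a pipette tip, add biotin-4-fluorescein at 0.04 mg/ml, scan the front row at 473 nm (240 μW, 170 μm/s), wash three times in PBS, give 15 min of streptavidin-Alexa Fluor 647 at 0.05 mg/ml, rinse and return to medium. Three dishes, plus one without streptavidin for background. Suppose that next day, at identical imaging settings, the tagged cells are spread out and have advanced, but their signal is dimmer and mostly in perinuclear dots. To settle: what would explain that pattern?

The obvious reading is that living cells have internalised their tag. Photobleaching attaches biotin to molecules on the cell surface, and streptavidin initially binds there. Over the following hours, ordinary membrane turnover carries these complexes into endosomes and lysosomes, which gather around the nucleus. Alexa Fluor 647 stays fluorescent in acidic compartments, so they appear as dots. Shedding, degradation and loss of dye reduce the total signal, spreading lowers it per unit area, and any division shares it between daughters.

Could the laser and the reactive oxygen species from bleaching instead have damaged the membranes, leaving dye inside dying cells? That would require a dose that the cells could not recover from. Assuming a spot roughly 1 µm wide, each point receives 240 µW for only about 6 ms, and the reactive species are short-lived and local. More decisively, lethally injured cells would round up, bleb or detach by the next day. These cells have spread and advanced, which takes an intact membrane, a working cytoskeleton and a steady ATP supply. Photodamage therefore does not explain the pattern. The dish without streptavidin shows how much far-red signal is autofluorescence, and dots above that level represent the label.

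Normal endocytosis and dilution of the tag is the explanation that holds. The dotted cells are the original front row or its daughters, and they can be followed for as long as the dots remain above background.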